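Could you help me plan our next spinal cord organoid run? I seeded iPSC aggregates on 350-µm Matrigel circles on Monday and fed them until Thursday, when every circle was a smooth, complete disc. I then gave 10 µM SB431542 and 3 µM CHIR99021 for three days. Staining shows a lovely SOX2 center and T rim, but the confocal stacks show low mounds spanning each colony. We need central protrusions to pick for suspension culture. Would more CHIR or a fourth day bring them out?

The telling detail is that your discs were already complete on Thursday. Islands that are full when induction starts mostly become domes, whereas those with room left usually protrude. Change the starting time before you touch the dose or duration.

Your staining cannot vouch for the density, because confinement usually gives a SOX2 center and T rim even in crowded colonies. Protrusion seems also to need edge cells moving outward while tension builds centrally. Crowding may upset that balance, although this explanation is unproven.

1. Seed aggregates on the same 350-µm circles on Monday.
2. Feed on Tuesday morning and inspect that afternoon. Estimate coverage as cell-covered area divided by island area.
3. Start induction when most islands are at least about half covered and still show bare Matrigel. If they are sparser, wait and look again. If they have already filled, reseed with fewer cells. This is the step that matters most.
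4. Give 10 µM SB431542 and 3 µM CHIR99021 for three days, with fresh medium daily. Look for center and edge to separate on day two and for upward growth during day three.
5. Score confocal side views, counting a protrusion only where a localized structure rises above a flat base. Record the markers as a separate result.
6. Gently detach live protruding colonies without enzymes. Culture each in its own low-attachment well with 20 ng/mL bFGF for six days.

The density effect is mostly a qualitative observation, mainly from one cell line, and the best coverage is not settled. For your iPSCs, induce wells at roughly 50%, 70% and 90% coverage alongside a confluent control, and choose by protrusion frequency and height on day three. More cells tend to give longer protrusions as long as the island has not filled, so the sparsest condition may not be your best.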